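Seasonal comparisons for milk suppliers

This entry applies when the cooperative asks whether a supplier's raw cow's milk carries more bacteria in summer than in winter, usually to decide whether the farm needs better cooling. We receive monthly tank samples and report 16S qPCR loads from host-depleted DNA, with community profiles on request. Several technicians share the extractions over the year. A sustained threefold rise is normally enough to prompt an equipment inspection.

Every sample must receive EDTA before centrifugation. Briefly treating the pellet instead lowers the signal about three- to fourfold, even with nominally sufficient chelator. A change of habit between technicians could therefore trigger an inspection or conceal a real rise.

1. Supplement 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, mix, and record the addition. This prevents a casein clot, whose residue probably interferes with host depletion.
2. Collect cells at 13,000 × g (20 minutes, 4 °C), and flag any clotted pellet. Discard fat and supernatant, leaving 1 mL. Resuspend, spin again (16,000 × g, one minute), and save the pellet in 100 µL.
3. To expose host DNA, incubate with 880 µL quarter-strength Ringer's and 20 µL proteinase K at 20 mg/mL (55 °C, 30 minutes). Spin (5,000 × g, five minutes) and remove the liquid.
4. Apply 10 U DNase I in 100 µL magnesium-containing buffer (37 °C, 20 minutes). Inactivate it (85 °C, 10 minutes) to protect the bacterial DNA released next.
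5. Use lysozyme plus mutanolysin, followed by proteinase K, allowing 30 minutes each. Bead-beat and column-purify. Beads alone miss some staphylococci and streptococci, and enzymes alone often yield poorly.
6. Run 16S qPCR with blanks and template dilutions to expose background and inhibition. Total DNA is a poor guide because depletion reduces it roughly tenfold.
7. For profiles, use around 20 amplification cycles and 10 barcoding cycles, pooling weak replicates. Overcycling reduces apparent diversity.
8. Calculate the summer-to-winter ratio as (1 + E)^ΔCt, where E is efficiency and ΔCt is winter minus summer. Compare only matching preparations.

Do not rescue mismatched months with a correction factor. The estimate has a narrow basis, and effects on community composition are unknown. Check the local difference by running both orders on replicates from one tank.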